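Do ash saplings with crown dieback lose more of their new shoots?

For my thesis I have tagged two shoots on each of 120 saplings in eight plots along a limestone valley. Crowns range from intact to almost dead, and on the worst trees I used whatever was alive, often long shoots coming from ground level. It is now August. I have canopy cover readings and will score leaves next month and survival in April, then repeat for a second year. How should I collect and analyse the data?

Revisit those ground-level tags before September. Very vigorous collar sprouts can have much less necrosis and next-spring mortality than ordinary shoots, despite their many leaves and susceptible hosts. Yours are concentrated on the worst trees, so they could hide or even reverse the difference you are looking for.

1. Wherever possible, tag the terminal shoots of two reachable branches. Keep the sprouts as an extra group, and write down every shoot's origin and its tree's crown dieback.

2. Next month, record total leaves, necrotic leaves and leaf scars, which indicate defoliation.

3. In April, score survival. A shoot killed by a girdle below the year's growth counts as missing, since the fungus may have arrived by another route.

4. For year two, substitute ordinary branch shoots for dead shoots and symptomatic saplings for dead saplings. This stops sprouts and tolerant trees from accumulating.

5. Within each plot and year, graph necrosis and mortality by leaf count and origin. Take more than 20 leaves as your starting definition of very vigorous. Give those shoots their own analysis, or omit them and state their number if there are few. Let your graphs test the definition, because the supporting evidence is small and may not extend to weak sprouts.

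6. Fit linked binomial models to the ordinary shoots, each with tree and plot-by-year random effects:

logit(necrosis probability) ~ crown status + cover

logit(mortality probability) ~ crown status + cover + necrosis probability + defoliation

7. Add the vigorous shoots back and report how the estimates change. Zero deaths among n sprouts gives an upper 95% limit near 3/n, or higher with clustering, so it does not prove resistance.

For ordinary shoots, expect similar leaf necrosis across crown classes but roughly fourfold odds of death on trees with dieback. That expectation does not carry over to vigorous sprouts. Also present your scores as damage only, since they say little about transmission.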